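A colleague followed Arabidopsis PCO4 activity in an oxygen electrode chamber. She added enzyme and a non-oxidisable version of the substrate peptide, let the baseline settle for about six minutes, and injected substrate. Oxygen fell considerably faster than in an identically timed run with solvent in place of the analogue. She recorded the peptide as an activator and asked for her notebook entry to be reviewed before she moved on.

This peptide could still be an inhibitor. While the baseline settled, PCO4 was preincubating with a substrate mimic, which can raise its subsequent rate several-fold. The solvent run matches the wait but lacks that exposure. Let the baseline settle without the analogue, then inject analogue and substrate together. Divide the background-corrected initial slope by that of a matching solvent run. A ratio below one by more than control scatter indicates inhibition, to be confirmed by titration in the same order. Keep the original sequence as a separate test of priming.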